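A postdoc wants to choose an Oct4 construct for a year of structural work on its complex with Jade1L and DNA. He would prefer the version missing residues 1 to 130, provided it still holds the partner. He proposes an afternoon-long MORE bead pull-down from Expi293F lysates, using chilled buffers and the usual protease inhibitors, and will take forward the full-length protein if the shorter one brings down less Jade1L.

This plan could discard a good construct. The shorter Oct4 appears to be degraded in these lysates during binding, which would mimic weak recruitment despite a normal starting input. MG-132 appears to stop the loss. He should add it at 20 µg/mL, with his usual inhibitors, to all lysates and controls before the beads, and match his buffers. He should then divide bound Jade1L by input Jade1L and subtract a partner-only control's ratio. If the corrected values are comparable at similar bait recovery and below saturation, he should take the shorter construct forward.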